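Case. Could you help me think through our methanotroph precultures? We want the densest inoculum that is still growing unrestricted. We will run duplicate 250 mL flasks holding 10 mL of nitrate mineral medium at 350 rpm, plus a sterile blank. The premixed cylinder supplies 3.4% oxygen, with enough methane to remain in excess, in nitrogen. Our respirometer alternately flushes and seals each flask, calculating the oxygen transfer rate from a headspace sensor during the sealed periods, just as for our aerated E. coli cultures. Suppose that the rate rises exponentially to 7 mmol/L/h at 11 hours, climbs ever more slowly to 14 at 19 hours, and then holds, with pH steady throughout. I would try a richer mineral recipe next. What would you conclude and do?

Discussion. My first question is whether this curve looks like mineral exhaustion. Running short of copper, iron or nitrate could slow growth while respiration continued, so I cannot exclude it by shape. Steady pH removes acidification, and methane is stated to be in excess. That leaves oxygen to check before changing the recipe.

Ten millilitres at 350 rpm sounds generously aerated. From general knowledge, such a flask might transfer 70 to 90 mmol/L/h in air, depending on shaking diameter. But 3.4% oxygen gives a sixth of the driving force, or roughly 11 to 15. The plateau at 14 sits right there.

Could sealing cause the slowdown? The headspace contains about 0.33 mmol of oxygen, and at 11 hours the culture uses 0.07 mmol per hour. An ordinary five-minute closure removes about 2% of the supply, which is too little to explain it.

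Why, then, does the curve bend at half the ceiling? With E. coli in air, I would expect exponential growth almost up to a sharp corner, so this long shoulder tempts me to invoke a second, nutritional limit. Here, though, saturated liquid holds only about 40 micromolar oxygen. At half the maximum transfer rate, about 20 remains, and it falls further as demand rises. Methanotrophs also need oxygen for methane monooxygenase, whose affinity can be poorer than that of respiratory oxidases. Growth could therefore slow progressively well before transfer reaches its ceiling. One cause could explain both features, although I do not know this strain's affinity.

I am fairly confident that the plateau is oxygen transfer, and moderately confident that oxygen also causes the shoulder. Either way, unrestricted growth ends near 11 hours, and the still-rising rate afterwards does not make those cells a suitable inoculum.

I would keep the medium and harvest at about 6 mmol/L/h, just before the bend. To get a denser inoculum, I would next run 5 mL fills beside the 10 mL ones on the same gas, expecting better transfer to push both the bend and the plateau to higher rates.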